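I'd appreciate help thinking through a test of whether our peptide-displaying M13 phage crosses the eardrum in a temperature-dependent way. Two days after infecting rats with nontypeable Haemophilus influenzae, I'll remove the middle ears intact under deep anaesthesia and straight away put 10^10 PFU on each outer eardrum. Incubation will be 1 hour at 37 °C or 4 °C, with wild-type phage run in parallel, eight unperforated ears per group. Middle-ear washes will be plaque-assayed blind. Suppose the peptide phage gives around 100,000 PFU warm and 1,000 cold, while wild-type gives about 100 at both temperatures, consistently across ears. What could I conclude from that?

You could conclude that the peptide promotes phage passage across the infected eardrum, and that this passage is strongly temperature-dependent. The result would support an active, cell-mediated route, although it would not identify the mechanism.

The peptide phage exceeds wild-type about 1,000-fold when warm and only tenfold when cold, so cooling cuts its recovery about 100-fold. Simple diffusion cannot readily account for that. Going from 37 °C to 4 °C slows diffusion in water by only about two- to threefold, mostly through increased viscosity. Endocytosis and vesicle traffic, in contrast, nearly stop at 4 °C.

The natural worry with excised ears is that warm tissue might deteriorate and become leaky. However, a thin membrane used immediately should remain viable for an hour, and a leak would also admit wild-type phage, which is essentially the same size. Wild-type stays at about 100 PFU at both temperatures, so neither warm leakage nor general carryover during sampling explains your result. Amplification in the warm ears is not a plausible explanation either, because M13 requires an F-pilus-bearing host and does not replicate in Haemophilus. Consistency across eight ears per group, with blind counting, makes an occasional unnoticed tear an unlikely cause.

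The 1,000 PFU recovered in the cold could reflect a little residual transport or peptide-dependent binding, and it does not weaken the main comparison. The warm recovery is about one particle per 100,000 applied, which is a small fraction but far above your background.

I would report this as peptide-dependent, temperature-sensitive transport across the intact, infected eardrum ex vivo, consistent with active transport. Cooling also alters membrane fluidity and binding, so naming the route as energy-dependent transcytosis would take a further experiment, such as ATP depletion or endocytosis inhibition at 37 °C.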